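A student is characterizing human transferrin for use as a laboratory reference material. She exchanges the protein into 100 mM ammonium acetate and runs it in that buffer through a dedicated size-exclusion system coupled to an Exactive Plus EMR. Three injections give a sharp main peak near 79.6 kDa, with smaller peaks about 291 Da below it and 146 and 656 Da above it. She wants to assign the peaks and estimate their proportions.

**1. When can the mobile-phase acid create false glycoforms, and does that apply here?**

Trifluoroacetic acid (TFA), common in reversed-phase solvents, can stay bound to proteins and add multiples of 113.993 Da. Clearing it may take low-energy All Ion Fragmentation, since in-source activation can fail. Her sample and eluent contain ammonium acetate, with no source of TFA, and none of her offsets fits that series. She can keep her method.

**2. How should she read the smaller peaks?**

She should read them as ordinary glycan variants. The lighter species fits one fewer sialic acid. The 146 Da increase fits a fucose, and the 656 Da increase fits an additional hexose, N-acetylhexosamine and sialic acid. These remain proposed compositions until supported by glycopeptide or released-glycan analysis.

**3. How should she estimate the proportions?**

She should process all three injections identically, integrate each assigned peak, and divide its area by the summed assigned area. She can then report the mean and spread as relative signal, which approximates abundance if the forms respond similarly.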